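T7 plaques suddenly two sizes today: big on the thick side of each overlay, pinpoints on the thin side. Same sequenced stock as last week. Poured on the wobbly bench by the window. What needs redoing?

Only the plates need redoing. The overlays almost certainly set on a slope, and plaque size followed the agar depth. A mixed or mutant stock would give both sizes scattered across the plate, so there is no need to repurify or resequence.

Pour on a steady surface checked with a spirit level, using base plates that also set level. Use about 3 to 4 mL of fully melted top agar, cooled to around 50 °C, per 90 mm plate. Spread it immediately and leave it for 10 to 15 minutes, away from sun and drafts.

Today's counts will do for a rough titer, but pinpoints are easily missed, so repeat anything quantitative. If both sizes turn up intermixed on level plates, pick one of each and replate to see whether they breed true.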